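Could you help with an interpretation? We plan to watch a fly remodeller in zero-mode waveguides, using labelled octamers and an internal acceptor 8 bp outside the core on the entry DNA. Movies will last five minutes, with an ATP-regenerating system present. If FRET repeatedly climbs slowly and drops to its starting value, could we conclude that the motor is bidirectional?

ATP depletion is a common worry, but your regenerating system covers it. I would look at the label's route through a tight molecular contact, where extra bulk can impair function without visible damage. Labels can do hidden harm in other settings too: tagged LIN-28 protein in worms has normal abundance but slightly reduced activity.

Your nucleosomes could likewise assemble perfectly yet resist taking in the dye, so that slippage masquerades as a reverse gear. I only suspect this for your enzyme, since results elsewhere conflict.

Those traces alone would not establish bidirectionality, because the dye itself may cause aborted attempts. Compare your construct with unlabelled and exit-labelled versions in a gel sliding assay, and use the exit label if yours shifts less completely. Also take movies without ATP and with a non-hydrolysable analogue. Mere binding can produce half the climb and equally common drops, so only behaviour beyond those controls supports motor-driven movement.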